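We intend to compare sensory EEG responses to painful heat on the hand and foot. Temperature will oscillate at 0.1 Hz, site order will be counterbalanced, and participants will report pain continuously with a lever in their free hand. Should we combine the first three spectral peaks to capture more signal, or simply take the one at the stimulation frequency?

Habituation is the usual objection, but counterbalancing keeps it from favouring either site.

My concern is that a second activity runs in step with the one you want. The more inclusive a measurement is, the more foreign material it can pass off as its target. Chemists who count all the metal in peptide aggregates as bound can greatly overestimate binding, probably because loose salt accumulates there too.

Your inclusive measurement is the combined peaks, and the extra material comes from rating. It could inflate the heat response, as it can with slow sound, and if one site is easier to track, could suggest a sensory difference that isn't there.

Take the single peak. At this pace, continuous rating can add harmonics while barely changing the fundamental, and painful heat produces a strong fundamental with or without the task. Keep the high-pass cutoff at 0.02 Hz or lower, and first remove brief repeating responses identically for both sites, since they can masquerade as a slow wave. Transform whole cycles, then score log power at 0.1 Hz minus the mean of the adjacent bins. If you want harmonics too, record runs without rating, and use only those peaks that persist there.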